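One assay in worm embryos is meant to reveal which proteins build the enzyme that unwinds DNA. It blocks the enzyme's removal and looks for it later, in mitosis. However, enzyme that was built but never activated can also have disappeared, possibly being less stable, so assembly is wrongly blamed.

Chemical analysis of browned bacterial cultures is meant to reveal their pigment's precursor. But homogentisate, the precursor of pyomelanin, can be plentiful at first colour and undetectable later, probably through oxidation. In each case, something short-lived is mistaken for something that never occurred.

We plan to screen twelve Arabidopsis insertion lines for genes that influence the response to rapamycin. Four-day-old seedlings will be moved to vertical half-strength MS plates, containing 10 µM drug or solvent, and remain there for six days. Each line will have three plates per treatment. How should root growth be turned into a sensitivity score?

The experiment may outlast the response that it is meant to capture, and a closing measurement then undervalues that response. Here reduced growth rate takes the place of the enzyme or precursor, and day six that of mitosis or the brown culture. Final length keeps a trace of early inhibition, but perhaps too little to distinguish interesting lines from wild type.

The relevant timing has to be learned from the plants. In wild type on solid medium, 10 µM rapamycin can become ineffective after a day or two, possibly as it precipitates. Therefore mark every tip at transfer and daily, and trace the intervals from a final scan. For each line and day, calculate R = mean treated increment / mean solvent increment. Avoid cumulative lengths, which blur recovery. From a pilot plot of R, fix one scoring window for all lines while inhibition persists, probably the first two days.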